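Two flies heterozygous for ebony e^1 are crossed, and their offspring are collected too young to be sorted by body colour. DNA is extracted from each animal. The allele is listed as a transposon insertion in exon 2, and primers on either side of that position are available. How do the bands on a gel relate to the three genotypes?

Each chromosome contributes a band whose length is the span of the amplified DNA, so an insertion should enlarge or abolish it. Yet e^1 can yield wild-type-sized products across exon 2. All genotypes then look alike, and the three quarters carrying e^1 are miscalled. Laboratories' results are mixed, so test dark homozygotes first.

A confirmed deletion restores the size difference. The e^11 allele lacks about 500 bp and detectable Ebony protein, despite elevated mRNA. Locate its deletion and flank it: wild type gives length L, homozygotes about L − 500, and heterozygotes both.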